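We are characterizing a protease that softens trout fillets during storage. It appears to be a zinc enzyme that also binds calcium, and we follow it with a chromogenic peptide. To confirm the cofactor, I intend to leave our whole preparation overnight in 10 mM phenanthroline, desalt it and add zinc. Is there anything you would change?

You are staking an uncharacterized enzyme on one chelator. Many zinc proteases recover from phenanthroline, but the collagenase T peptidase domain does not, even with zinc plus calcium, although that pair rescues it after EDTA. Reports are mixed and trout may differ, so check on small portions. Run EDTA, phenanthroline and mock treatments, desalt, and offer each zinc, calcium, both or neither. Pick the chelator giving the best recovery relative to the mock with both metals. Considerable activity may survive overnight, so a few-fold rebound can be a good result.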